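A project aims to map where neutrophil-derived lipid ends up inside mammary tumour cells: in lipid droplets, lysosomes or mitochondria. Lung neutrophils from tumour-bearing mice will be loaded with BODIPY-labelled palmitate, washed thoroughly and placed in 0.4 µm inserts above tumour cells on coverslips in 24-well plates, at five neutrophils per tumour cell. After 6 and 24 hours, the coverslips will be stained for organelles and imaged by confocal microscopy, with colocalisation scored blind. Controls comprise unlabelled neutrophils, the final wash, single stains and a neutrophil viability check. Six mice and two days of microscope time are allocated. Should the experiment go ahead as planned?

The inserts keep the neutrophils on a membrane roughly a millimetre above the tumour cells. Fatty acids and small vesicles can cross 0.4 µm pores, but transfer through cell contact or engulfment of large fragments cannot occur. Nothing in the plan establishes that these neutrophils deliver enough lipid across that gap to map.

If the images showed clear organelle labelling, leftover loading dye, autofluorescence or bleed-through could give the same picture. The final wash, unlabelled neutrophils and single stains address those, while the viability check would flag extensive release from dying cells, especially at 24 hours. Blind scoring limits bias. Fluorescence would still report the analogue and its metabolites, which limits interpretation without defeating the experiment.

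Blank or very faint tumour cells would be harder to explain. Neutrophils might release little lipid, released label might be diluted in the medium and held by albumin or plastic, or efficient transfer might require contact. Every listed control could behave perfectly in all three cases, because none demonstrates transfer. Five neutrophils per tumour cell and a second time point help with a slow diffusible route, but do nothing for a blocked one. Contact dependence is only a risk, yet it could consume six mice and both microscope days without giving any signal to localise. The route also bears on the destination, since engulfed material enters lysosomes first, whereas free fatty acid can go directly to droplets or mitochondria.

Before committing the full allocation, use one mouse to compare inserts with direct coculture at the same ratio and times. Wash the coverslips and mark neutrophils with Ly6G, so that attached cells are not mistaken for uptake. If inserts give clear intracellular signal comparable to direct coculture, proceed as planned. If signal is usable only with contact, or much stronger there, run the mapping in direct coculture with that marker. If neither works, resolve loading and detection before using the remaining mice.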